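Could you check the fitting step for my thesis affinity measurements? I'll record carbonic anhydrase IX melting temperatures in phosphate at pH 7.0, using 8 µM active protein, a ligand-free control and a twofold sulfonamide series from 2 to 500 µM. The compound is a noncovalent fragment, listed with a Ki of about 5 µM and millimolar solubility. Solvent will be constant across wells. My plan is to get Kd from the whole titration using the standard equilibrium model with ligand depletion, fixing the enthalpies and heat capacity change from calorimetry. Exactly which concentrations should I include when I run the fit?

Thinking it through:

A twofold dilution from 500 µM gives nine concentrations ending near 2 µM. The lowest three are at or below the 8 µM protein concentration, so the first concern is whether they will have a single meaningful melting temperature. A very tight ligand in short supply can split a melt into free and bound transitions. Here, however, a Kd near 5 µM is comparable to the protein concentration, and exothermic sulfonamide binding should weaken on heating, plausibly to tens of micromolar at the melt. A reversible fragment of that strength should give one slightly shifted transition, with depletion handled by the chosen model.

At the upper end, 500 µM is below the stated solubility, and constant solvent removes a solvent trend. Near complete occupancy is no reason to discard points, because melting temperature keeps rising roughly with the logarithm of free ligand. For an illustrative unfolding enthalpy of 600 kJ/mol and a melt near 60 °C, each doubling there adds about one degree, giving a total shift of around five degrees. That is easily measured and short enough for the fixed calorimetric parameters to remain reasonable. The lowest points may move by only tenths of a degree, but they still help anchor the curve.

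Phosphate changes pH little on heating, so drift in the protonation equilibria linked to sulfonamide binding should be small. The fitted value will be an observed Kd for this buffer at pH 7.0.

The plan is very likely sound as written. Fit the ligand-free control and all nine concentrations, entered as total ligand: 0, 1.95, 3.91, 7.81, 15.6, 31.3, 62.5, 125, 250 and 500 µM.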